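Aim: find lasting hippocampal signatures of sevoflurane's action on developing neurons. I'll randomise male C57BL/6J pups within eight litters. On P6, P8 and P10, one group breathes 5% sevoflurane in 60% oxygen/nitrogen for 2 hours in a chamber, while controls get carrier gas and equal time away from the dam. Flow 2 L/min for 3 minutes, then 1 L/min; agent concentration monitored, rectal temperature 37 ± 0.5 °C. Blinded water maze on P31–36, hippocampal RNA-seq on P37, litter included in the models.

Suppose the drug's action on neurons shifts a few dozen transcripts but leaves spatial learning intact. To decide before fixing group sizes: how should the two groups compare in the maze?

Maze performance responds to any lasting disturbance of hippocampal function, whatever its cause. Equal performance therefore requires that the whole exposure be harmless to learning, beyond the drug's direct neuronal action.

Sevoflurane at 5% is deep anaesthesia, well above the roughly 3% commonly used in pups. Two hours without ventilation is likely to cause substantial respiratory depression, carbon dioxide retention and acidosis, here repeated three times. Enriched oxygen delays hypoxaemia but does not remove carbon dioxide, and chamber flow cannot replace breathing. Temperature and agent monitoring would miss this disturbance, which controls never experience. Even if sevoflurane had no lasting direct effect, these insults could impair learning and alter more than a few dozen transcripts. Deaths would also leave a selected group of survivors.

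Exposed mice are therefore likely to perform worse, with longer escape paths and weaker probe preference, although the size of the deficit needs measuring. Neither that deficit nor the RNA-seq changes could be assigned to direct neuronal action. Before fixing group sizes, pilot the exposure with breathing rate, oxygen saturation, terminal blood gases, glucose and survival. Reduce concentration towards 2.5–3%, shortening exposure if necessary, until physiology is near control values. Only then should the study be sized for equivalent maze performance.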